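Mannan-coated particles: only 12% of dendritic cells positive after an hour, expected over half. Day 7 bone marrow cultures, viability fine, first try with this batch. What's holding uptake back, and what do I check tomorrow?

My best bet is the new batch, with too little accessible mannan on it, followed by the cells. Day 7 GM-CSF cultures are mixed, and mannose receptor is highest on the macrophage-like and immature cells, falling with maturation. The assay comes third, as one hour with a low dose or dim label can leave real uptake below your gate.

Tomorrow, first mix coated and uncoated particles with concanavalin A in buffer containing calcium and manganese. Only the coated ones should clump. Check size and brightness too, against an older batch if possible. If they don't clump, recoat with fresh reagents, and if they're already aggregated, remake them.

Then test your usual dose and five times that at one and four hours, alongside uncoated particles, a 4 °C control and a 30 minute preblock with 1 to 2 mg/mL free mannan. Keep calcium present and EDTA out during uptake, because binding requires it. Stain for CD11c, MHC II, CD86 and CD206, and include FITC-dextran as a positive control.

Good dextran uptake with poor particle uptake points to the particles. Poor uptake of both, with high CD86, points to matured cells, so use gently handled day 6 cultures and check reagents for endotoxin. If the whole histogram shifts slightly and mannan blocks it, targeting works, and you need more dose, time or dye.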